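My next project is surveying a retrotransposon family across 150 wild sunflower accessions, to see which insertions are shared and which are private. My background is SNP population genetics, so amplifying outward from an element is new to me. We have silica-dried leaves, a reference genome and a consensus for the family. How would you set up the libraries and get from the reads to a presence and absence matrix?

I would use sheared DNA, adapter ligation and nested PCR outward from the LTR, since shearing avoids restriction site polymorphisms masquerading as absences. Pilot eight samples, including the reference genotype and duplicates from separate leaves, because sunflower families can be enormous.

- Extract with CTAB plus PVP, shear 200 to 500 ng to about 400 bp, and ligate splinkerette-style adapters with UMIs.
- Align reference copies to find conserved primer sites, leaving 20 to 30 bases of LTR in the read to verify junctions. Run about 15 plus 12 cycles, with unique dual indexes.
- Sequence paired 150 bp reads with 10 to 20% PhiX. Start at 2 to 5 million pairs each and subsample to check saturation.
- Require and trim the LTR end with cutadapt, discard reads entering the element's interior (about half), and map with BWA-MEM. Keep MAPQ 30 or above and merge same-strand junctions within 5 bp. If you amplify both ends, accept either as evidence.
- Call presence from at least three independent molecules, and weak evidence as missing. Call absence only in libraries that recover near-fixed insertions well, and where that locus's yield in carriers makes zero reads unlikely. Junctions can amplify very unequally, but each tends to behave consistently, so check the spread in your pilot.

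These are dominant markers, so heterozygotes and homozygotes look alike. Dropout inflates the private class, so estimate it from duplicates and check about 30 loci, including weak ones, by three-primer PCR.

If the family has tens of thousands of copies, target a young subfamily or use 10 to 15-fold whole-genome sequencing, which also provides SNPs. Check first whether your accessions are already resequenced.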